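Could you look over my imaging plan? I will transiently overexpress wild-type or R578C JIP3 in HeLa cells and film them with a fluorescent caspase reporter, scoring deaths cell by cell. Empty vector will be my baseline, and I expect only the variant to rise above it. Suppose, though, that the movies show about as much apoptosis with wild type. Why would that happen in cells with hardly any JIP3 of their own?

HeLa cells express the paralog JIP4, and the toxicity of overexpressed wild-type JIP3 depends on it. Lowering JIP4 reduces or removes that toxicity, while R578C goes on killing. Filming single cells does not get around this, because the deaths are real with either construct.

The reason for the dependence is unsettled. The two paralogs together may supply too much activity. The variant might also do the same harmful thing more strongly, so that only wild type falls below the lethal threshold when JIP4 drops.

Film six conditions: vector, wild type and R578C, each with control or JIP4 siRNA given 24 hours before the plasmid. Score the fraction of dying cells against vector with the same siRNA. Blot parallel wells to verify the knockdown and matched JIP3 expression, since a fall in wild-type expression could look like rescue.

If the constructs still behave alike, or the vector wells sicken, switch to inducible or endogenous expression. If only wild type is relieved, confirm with a second siRNA, keep the knockdown in your imaging protocol, and take the result as support for a toxic gain of function.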